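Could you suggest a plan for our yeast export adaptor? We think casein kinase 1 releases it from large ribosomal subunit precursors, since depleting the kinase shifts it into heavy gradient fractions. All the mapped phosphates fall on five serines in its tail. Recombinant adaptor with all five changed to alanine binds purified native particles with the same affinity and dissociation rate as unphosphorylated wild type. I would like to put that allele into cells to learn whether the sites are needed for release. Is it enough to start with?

The bound fraction of an alanine mutant reflects both the phosphates it has lost and any change in its grip on the particle. When the substitutions loosen that grip, a full mutant may leave without phosphorylation and hide a defect, which is the reason to test partial mutants from the outset. Your five-site mutant has already been shown to hold native particles as tightly and as long as wild type. It has no such shortcut, so go ahead with it.

1. Introduce the allele at the native locus, and make a wild-type control with the same tag and marker. If the adaptor is essential, keep a removable wild-type copy during construction.
2. Make the matching five-glutamate allele, and include the deletion if it is viable.
3. Confirm by immunoblot that the proteins accumulate to similar levels. Use purified kinase to verify that the alanine protein has lost most of its phosphorylation.
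4. Compare growth by serial dilution at low, normal and high temperatures, using independent isolates.
5. Run sucrose gradients under identical salt conditions. Divide the adaptor signal in the particle fractions by its total signal, and use your kinase-depleted cells as the positive control for retention.
6. Examine precursor RNA processing. A release block should raise the bound fraction and delay later maturation. Overexpressing the mutant may also inhibit wild-type cells.
7. Ask whether the glutamate allele relieves these effects. Relief supports your model, but failure is inconclusive because glutamate imitates phosphate imperfectly.

If the alanine mutant is retained, make smaller subsets afterwards to locate the important sites. If it behaves normally, deplete the kinase in that strain. Retention after depletion would point you towards unmapped sites or another substrate on the particle.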